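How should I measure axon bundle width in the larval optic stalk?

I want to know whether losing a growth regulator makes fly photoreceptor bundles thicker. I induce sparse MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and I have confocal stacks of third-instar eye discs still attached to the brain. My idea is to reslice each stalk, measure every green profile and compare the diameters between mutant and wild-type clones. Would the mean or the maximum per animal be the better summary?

Find Bolwig's nerve in each stack and remove it before measuring anything. Expect this larval optic nerve to be green despite Tub-Gal80, even in animals without clones. In cross-section it can pass for a thick clonal bundle, so it could set your maximum and distort your mean.

You can recognize it in the full volume. It comes from near the mouth hooks, crosses the eye-antennal disc without having any cell bodies there, and follows the stalk to the larval optic neuropil. If you cannot find it, check for tearing, a shallow stack or a missing driver or reporter.

Measure only profiles that you can follow back to green cell bodies in the disc, treating both genotypes alike. The mean per animal is then a reasonable summary. A disc without labeled cells should contribute no diameters.

The evidence for this labeling is limited and qualitative, so image some larvae of your complete genotype without heat shock. You should see one green bundle per stalk and no labeled retinal growth cones.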